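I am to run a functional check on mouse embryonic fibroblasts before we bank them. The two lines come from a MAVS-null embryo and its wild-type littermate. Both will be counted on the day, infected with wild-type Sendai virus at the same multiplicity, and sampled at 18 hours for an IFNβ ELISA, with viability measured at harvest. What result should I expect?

Unequal numbers of living cells could mimic a signalling defect, but the counts and viability readings will account for that.

I am judging a knockout by a lone stimulus and a lone cytokine, which can conceal a contribution. With wild-type Sendai, fibroblasts lacking TRAF6 secrete normal interferon even though it participates in RIG-I signalling, perhaps because of viral antagonism. For that concealment to work, however, enough of the pathway must survive the deletion to give a full response.

Here the missing protein is MAVS, through which RIG-I reaches IRF3, IRF7 and NF-κB alike. No branch is left to sustain the output, and wild-type Sendai readily reveals such a loss.

I expect plentiful IFNβ from the littermate cells and little or none from the knockout. I will run the infection and ELISA as written, with ordinary mock-infected wells, and bank the lines if they show that contrast.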